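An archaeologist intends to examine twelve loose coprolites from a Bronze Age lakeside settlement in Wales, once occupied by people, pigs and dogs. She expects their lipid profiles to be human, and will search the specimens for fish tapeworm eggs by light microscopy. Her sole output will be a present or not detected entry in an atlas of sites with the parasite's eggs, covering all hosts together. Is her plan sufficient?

She should go ahead with the microscopy as planned.

**1. When would a human lipid profile need further support?**

It would if she meant to infer human infection or diet from loose coprolites where dogs lived. At British settlements of Neolithic and Bronze Age date, specimens with such profiles can yield abundant dog DNA, possibly because dogs left them. A claim about people would call for host DNA, compared with adjacent sediment and a blank.

**2. Why is that unnecessary here?**

The atlas records eggs by site, regardless of host. An egg in a dog's dropping earns the same entry as one in a person's stool, so no result of a host test could change her answer.

**3. What should she do and report?**

She should confirm that the specimens belong to the Bronze Age layers, disaggregate and sieve interior samples, and identify eggs by their size and form, keeping photographs. If she finds fish tapeworm eggs, she should enter them as present at the site.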